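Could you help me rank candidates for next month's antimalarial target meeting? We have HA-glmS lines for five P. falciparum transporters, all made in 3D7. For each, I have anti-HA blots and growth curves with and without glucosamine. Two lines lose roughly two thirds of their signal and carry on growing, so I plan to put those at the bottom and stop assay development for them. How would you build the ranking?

Hold off dropping those two until you know whether they ever ran short of transporter. The insertion alone may alter expression. If a line started at three times the 3D7 level, losing two thirds would simply return it to normal. Your blots cannot tell, since 3D7 has no HA.

1. Culture 3D7 and independent clones of each line with and without glucosamine. Collect at least three stage-matched biological replicates.
2. Quantify each transporter by targeted mass spectrometry or a native-protein antibody, normalised for loading.
3. Divide untreated tagged by untreated 3D7 to get B, and treated tagged by untreated tagged to get r. The fraction of wild type left is W = B × r. Report each with uncertainty, separately for every gene, since one locus does not predict another.
4. Track growth in every arm for three cycles, checking that glucosamine affects neither growth nor expression in 3D7.
5. Rank by growth defect in light of W. Mark lines with W near one as untested and pursue stronger depletion or conditional deletion. Low W with normal growth shows tolerance of that depletion, but does not prove dispensability.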